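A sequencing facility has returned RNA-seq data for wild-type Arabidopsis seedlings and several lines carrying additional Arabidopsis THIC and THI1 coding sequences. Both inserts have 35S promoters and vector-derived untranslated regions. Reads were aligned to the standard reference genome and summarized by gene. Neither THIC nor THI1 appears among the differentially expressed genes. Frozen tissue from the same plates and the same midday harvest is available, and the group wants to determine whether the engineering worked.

Begin with where a read comes from. Coding-region reads from a native gene and its added copy map to the same locus. After normalization, the gene count therefore reflects roughly N + T, the native and transgenic contributions. If wild type supplies W, the reported fold change is:

F = (N + T) / W

Taking F ≈ 1 to mean T ≈ 0 assumes that N still equals W. However, thiamin pyrophosphate (TPP) lowers native THIC through a riboswitch, and native THI1 can apparently fall without one. Both ratios can consequently stay near one in plants whose free thiamin has risen more than tenfold. This compensation is inferred from limited seedling evidence, so each term needs its own measurement.

1. To observe T, add the construct transcripts to the reference and count reads unique to each. Wild type should have none. If coverage is poor or the inserts share untranslated regions, use qPCR across each vector–coding junction.
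2. Scale T to a weak, confirmed overexpressor. Because F uses wild type, these two ratios cannot be subtracted.
3. To observe N, compare native-only untranslated reads with wild type.
4. Transcripts do not guarantee product, so extract the frozen tissue and treat half of each extract with phosphatase. Measure thiamin, thiamin monophosphate (TMP), TPP and the precursors HMP and HET by LC–MS/MS. Treated minus untreated values give the phosphorylated pools.
5. Verify that untreated thiamin + TMP + TPP, in moles, matches treated thiamin. This is total B1.
6. Report free thiamin separately. It starts at around 3% of B1, so a tenfold rise alone adds only about a quarter to the total.

Construct reads together with elevated thiamin indicate that the engineering worked, whatever F says. Absent construct transcript with wild-type metabolites points to silencing.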